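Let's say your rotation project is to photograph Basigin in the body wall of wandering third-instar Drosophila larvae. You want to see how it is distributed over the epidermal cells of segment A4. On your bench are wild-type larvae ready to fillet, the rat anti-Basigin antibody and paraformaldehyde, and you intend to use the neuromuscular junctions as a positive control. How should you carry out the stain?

Put the antibody on before the fixative. If you fix first, this antibody can leave the epidermis blank while junctions and sensory neurons still stain, so your control would reassure you about a false negative. We don't know why that happens, but live incubation reveals signal at the epidermal cell borders. So cover your unfixed fillets with primary at 1:100, without detergent, for 15 minutes at room temperature. Rinse three times in PBS at 3-minute intervals, and fix immediately in 4% paraformaldehyde for 18 minutes. Only then should you permeabilize and add the secondary.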